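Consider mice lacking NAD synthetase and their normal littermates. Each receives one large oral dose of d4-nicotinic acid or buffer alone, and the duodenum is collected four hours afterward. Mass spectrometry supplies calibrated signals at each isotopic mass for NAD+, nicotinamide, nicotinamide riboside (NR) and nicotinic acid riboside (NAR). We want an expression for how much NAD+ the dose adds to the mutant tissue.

Subtract the buffer group's absolute NAD+ from the dosed group's, with unlabeled molecules included. The reason follows from tracking the atoms.

The usual Preiss–Handler pathway retains the ring. Redox cycling then removes one deuterium, leaving mainly M+3. BST1 offers a second path:

d4-NAR + unlabeled nicotinamide → unlabeled NR + d4-nicotinic acid

This NR reaches NAD+ without synthetase and appears at M+0, because the tracer merely carried the ribose.

After natural-abundance correction, let U be M+0 and L be the sum of M+1 through M+4, both in nmol/g. Within each genotype, define Δ = mean(dosed) − mean(buffer). Since total NAD+ is U + L, it follows that:

Δtotal = ΔU + ΔL

Equating the response with ΔL assumes that ΔU is zero. That may be a fair approximation in normal littermates, but in mutants ΔU can be almost the entire gain.

Estimate all three terms with confidence intervals. Exchange predicts Δtotal ≈ ΔU > 0, accompanied by increases in labeled NAR and unlabeled NR. Without those intermediate changes the route remains open, since slower NAD+ consumption could also raise U.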